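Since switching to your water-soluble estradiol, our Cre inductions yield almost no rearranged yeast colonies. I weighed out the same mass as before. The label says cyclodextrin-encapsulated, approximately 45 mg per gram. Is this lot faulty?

The lot is probably fine. At 45 mg per gram, the powder is only 4.5% estradiol and the rest is cyclodextrin carrier, so weighing the same mass gave you about 22 times less hormone. If you were aiming for the usual 1 µM, the cells received roughly 45 nM, which could readily explain the poor induction.

Use about 22 times your previous mass, taking the exact content from the lot's certificate of analysis. Estradiol has a molecular weight of 272.4, so 6.05 mg of this powder per mL of water gives a 1 mM stock. For example, dissolve 30 mg in 5 mL, filter sterilise, freeze in aliquots at −20 °C and dilute 1:1000 for 1 µM. Label the tubes with the actual estradiol concentration so that nobody applies the correction twice.

To confirm, split one log-phase culture between the corrected dose, no inducer and, if you have any left, your old estradiol at 1 µM. Induce for your usual time and plate dilutions. In a haploid SCRaMbLE strain, successful induction usually gives a clear drop in viability and more varied colony sizes, which you can back up with your normal rearrangement assay.

If the old material works and the corrected stock remains weak, try 2 and 5 µM. If that also fails, send the supplier the lot number and comparison, and use ordinary estradiol in ethanol meanwhile. If neither form works, suspect the Cre plasmid and repeat with fresh transformants kept under selection.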